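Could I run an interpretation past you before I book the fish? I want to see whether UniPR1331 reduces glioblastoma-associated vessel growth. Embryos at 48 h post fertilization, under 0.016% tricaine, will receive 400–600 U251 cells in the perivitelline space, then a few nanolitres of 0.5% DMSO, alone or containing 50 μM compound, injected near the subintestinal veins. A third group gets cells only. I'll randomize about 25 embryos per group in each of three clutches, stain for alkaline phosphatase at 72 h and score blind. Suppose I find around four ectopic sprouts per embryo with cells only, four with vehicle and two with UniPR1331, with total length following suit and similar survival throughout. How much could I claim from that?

The first thing I'd ask is whether putting a needle and DMSO beside the developing veins changes sprouting by itself. If that mattered here, the vehicle group should differ from the cells-only group, yet both give four sprouts. That fits with a few nanolitres of 0.5% DMSO being rapidly diluted. The compound group also receives the same injection and solvent, so the procedure cannot explain the fall from four to two.

Total length moves the same way, which means you aren't just exchanging many short sprouts for a few long ones. Similar survival argues against gross toxicity or selective loss of embryos, and randomization with blind scoring across three clutches makes the comparison sound. I'd report the effect with a confidence interval, including clutch as a blocking factor.

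If the difference holds across clutches, you can claim that locally injected UniPR1331 roughly halves U251-associated ectopic sprouting from the subintestinal veins, relative to vehicle, by 72 hours post fertilization. That is good evidence of antiangiogenic activity in this zebrafish xenograft model, so book the fish.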